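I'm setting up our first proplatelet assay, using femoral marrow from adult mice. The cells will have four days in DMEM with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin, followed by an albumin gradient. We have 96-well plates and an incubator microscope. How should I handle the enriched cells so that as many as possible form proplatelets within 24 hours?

Your experiment has a handover in it, from a stage that needs cycling to one that favours a halt. Whatever promotes the first can hinder the second if it stays around. Megakaryocytes cycle to become polyploid, then make proplatelets almost entirely in G1, so putting them back into serum may sacrifice yield.

Change media at the gradient. Keep your maturation recipe, wash the enriched cells gently without serum, and resuspend immediately in warm, serum-free DMEM. More can then form proplatelets, probably because they stay in G1, and the hirudin that marrow cells usually need is now optional. Image hourly for 24 hours.

Experience elsewhere is mixed, so include complete-medium wells from your first three preparations, with thrombopoietin matched. Compare viability and absolute numbers of proplatelet-bearing cells before making the switch routine.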